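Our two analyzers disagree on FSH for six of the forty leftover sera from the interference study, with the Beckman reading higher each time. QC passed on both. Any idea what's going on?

With leftover sera, I would first suspect that those six aliquots changed between runs, through evaporation or poor mixing after thawing. QC would miss both. Check whether they had the smallest volumes, shared a rack or reached the Beckman later.

Check also whether these leftovers went through heterophile blocking tubes. The tubes can falsely raise Beckman LH in a minority of sera, possibly by reacting with the assay's anti-mouse antibodies. Whether FSH does the same is less certain, so compare treated and untreated aliquots on both analyzers. A rise confined to the Beckman suggests a tube artifact.

The quickest test of handling is to mix the six well, spin them and run each on both analyzers within the hour, alongside a few that agreed. Measure sodium too. If the gap disappears, it was handling or a problem with that run. Sodium well above its original value indicates evaporation, and those sera should be replaced or excluded.

If the gap persists, plot the percentage difference against concentration for all forty. FSH assays differ in calibration and isoform recognition, so if the six are simply the highest samples, or the tail of a general upward shift, you have method bias. Compare that with your external quality assessment method means, and check calibration and reagent lot if it is larger than expected.

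Six distinct outliers in untreated serum would suggest antibody interference, particularly if these sera were selected for suspicious results. Try a heterophile blocker and twofold and fourfold dilutions on both systems, since the lower reading could be the wrong one. The assay that falls into agreement with blocking or dilutes nonlinearly is the suspect. Send anything still unexplained for a third method, ideally on a fresh draw.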